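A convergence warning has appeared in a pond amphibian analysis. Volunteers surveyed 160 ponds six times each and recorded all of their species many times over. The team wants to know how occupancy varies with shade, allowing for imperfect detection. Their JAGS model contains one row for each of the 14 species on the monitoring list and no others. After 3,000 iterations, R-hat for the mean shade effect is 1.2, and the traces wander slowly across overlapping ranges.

Run the chains longer, as you normally would.

Thorough surveys do cause stubborn R-hat values in one particular setting. When JAGS estimates total richness from added all-zero species under a Beta(0.001, 1) inclusion prior, and hardly any species were missed, the inclusion indicators can mix extremely slowly. R-hat for richness may then exceed 1.5 or be infinite despite very long runs. Sparse records tend to be spared, at the price of wide and often inflated totals.

This model, however, holds just the 14 listed species. It has no inclusion indicators and estimates no unknown species total, so that problem cannot occur. Wandering, overlapping traces after a short run point to ordinary autocorrelation.

Center and scale shade if you have not already, extend the burn-in, and run at least three chains from dispersed starts for several times as long. Confirm that R-hat falls close to 1, that the traces blend, and that effective sample sizes are adequate. Then report the shade effect with its credible interval.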